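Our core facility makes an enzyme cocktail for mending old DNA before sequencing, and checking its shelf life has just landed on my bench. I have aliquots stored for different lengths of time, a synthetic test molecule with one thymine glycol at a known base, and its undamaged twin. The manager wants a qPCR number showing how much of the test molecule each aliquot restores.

The natural first move is to grab flanking primers and our high-fidelity library mix. I should do neither. Thymine glycol lets some synthesis through, so even with Taq a spent aliquot would seem to retain several percent activity.

I will order a primer whose last two bases are an A across from the glycol and one more base pairing with the template's 5′ neighbor. Covering the damage this way actually strengthens the block, to roughly five or six cycles. It needs plain, non-proofreading Taq, though. Our proofreading mix would leave me about one cycle.

I cannot assume that a position favored in one sequence suits ours, so I will also order the −1, 0 and +2 versions and see which best separates the pure templates while amplifying the twin well. I must also make sure the opposite strand cannot amplify.

Using a lesion-free amplicon on the same molecule as reference, ΔΔCt is the sample's test-minus-reference Ct less the twin's. With good doubling, f = 2^(−ΔΔCt). A damaged, no-cocktail tube gives background b, and each aliquot scores (f − b)/(1 − b). Known blends will check the scale.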